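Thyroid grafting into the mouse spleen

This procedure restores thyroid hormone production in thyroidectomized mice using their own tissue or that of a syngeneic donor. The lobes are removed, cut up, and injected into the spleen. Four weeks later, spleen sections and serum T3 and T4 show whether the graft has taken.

1. Trim pieces to about 0.7 mm. Fine mincing is riskier than central hypoxia, because blood supply returns in about two days, while 0.2 mm pieces tend to vanish.
2. Suspend 1.5 mg in 75–100 µL of 0.75% hyaluronic acid for delivery.
3. Inject through a 20G needle without further trimming, since soft tissue squeezes through its 0.6 mm bore.
4. If pilot mice bleed, use 0.5 mm pieces and 23G to spare the thin spleen.
5. Confirm follicle survival in a four-week pilot, because evidence is thin and results vary between laboratories.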